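Bright spots of two markers, 53BP1 and γH2AX, flag broken DNA in stained nuclei. In some non-dividing repair mutants, both fade while the breaks remain, possibly because signalling falters. The markers belong to one pathway, so it takes a physical assay of the DNA to reveal the damage. Tests that can fail together barely confirm each other.

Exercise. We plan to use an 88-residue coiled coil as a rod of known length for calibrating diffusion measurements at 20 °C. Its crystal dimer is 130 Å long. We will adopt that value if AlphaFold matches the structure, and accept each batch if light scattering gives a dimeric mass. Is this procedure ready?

Solution. These checks can also fail together, lending false confidence to one answer. Crystal and prediction correspond to the two markers: both can select the same wrong helix packing, probably because several are similarly stable. Mass looks like the independent physical assay, but cannot serve as one, because two extended chains weigh exactly as much as two hairpins in a four-helix bundle. The standard's length could be overstated twofold.

Add size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS), with one species dominant. Read the length from the distance distribution, and obtain the cross-sectional radius Rc from ln[qI(q)] against q², whose slope is −Rc²/2, keeping qRc below 1.3. Half the expected length with Rc of 10–14 Å suggests hairpins. Accept the standard at about 130 Å and 8–9 Å.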